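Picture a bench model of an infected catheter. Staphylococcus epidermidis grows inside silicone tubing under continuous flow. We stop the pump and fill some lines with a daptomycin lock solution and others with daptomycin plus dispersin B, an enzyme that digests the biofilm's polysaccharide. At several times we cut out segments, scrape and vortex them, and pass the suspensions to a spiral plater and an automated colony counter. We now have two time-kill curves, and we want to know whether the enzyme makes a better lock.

Before you compare those curves, ask what founded each colony. It might have been one coccus or a cluster that survived the vortex. The counter cannot tell. It reports N/k, where N is the number of living cells and k is their average number per colony-forming particle. Our enzyme may lower both. If each falls tenfold, the curves coincide even though one lock leaves a tenth as many survivors.

So how do we separate the two?

First, run four sets of lines at every time point: buffer, V; enzyme, E; antibiotic, A; and the combination, C.

Second, take mean log10 counts and subtract V from E. A rise points toward cluster splitting, although growth could contribute. No rise does not clear the enzyme, since freed cells may have drained away. Collect and count the lock fluid and flushes.

Third, compute (C − A) − (E − V) and its confidence interval. A value below zero favors added killing, provided that splitting boosts counts about equally with and without daptomycin.

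Fourth, image the surface, middle, and base of the film, since the enzyme's effect varies with depth. Compare cluster areas and numbers of lone cells, and stain the polysaccharide to confirm that it was digested.

Fifth, and this matters most, look at what goes into the plater. If the arms differ in clumping, wash away the antibiotic, divide every sample, and give one half a short digestion or gentle sonication. Find a setting where counts stop rising and an already dispersed culture loses no viability, then verify that particle sizes agree. This step and the subtraction rest on reasoning more than on direct testing, so validate them with your own tubing.

Curves that still overlap now mean no detectable added killing. Without these checks, overlap tells you only that recoverable CFU were similar, and you can neither dismiss the enzyme nor claim a concealed benefit.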